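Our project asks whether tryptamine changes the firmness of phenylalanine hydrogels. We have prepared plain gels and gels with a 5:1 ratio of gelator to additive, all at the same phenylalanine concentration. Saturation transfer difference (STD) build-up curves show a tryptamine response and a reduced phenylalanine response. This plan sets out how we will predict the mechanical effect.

We will first quantify dissolved phenylalanine by fully relaxed proton NMR against a coaxial standard, taking solid fraction as 1 − dissolved/total. We will then seek tryptamine in wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Fibres have no fixed site count, so reduced gelator STD cannot establish displacement and can accompany any change in stiffness, or none. Broad tryptamine peaks with more solid phenylalanine will support co-assembly and possible stiffening, despite tryptamine's exchange. More dissolved phenylalanine will predict softening. Rheology will test either prediction, with differences near 10% treated as possible noise.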